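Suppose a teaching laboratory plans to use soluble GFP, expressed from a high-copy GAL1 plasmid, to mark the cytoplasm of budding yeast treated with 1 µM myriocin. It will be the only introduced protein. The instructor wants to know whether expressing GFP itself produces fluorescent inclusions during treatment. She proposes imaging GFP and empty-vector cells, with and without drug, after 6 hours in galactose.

Run the experiment as proposed, using these questions to check the reasoning.

1. When would soluble GFP be an insufficient control with myriocin?

It falls short when used to argue that inclusions are specific to a membrane-binding protein such as α-synuclein. Overexpressed GFP with a short plasma membrane anchor also forms inclusions in most treated yeast cells, although soluble GFP does not. Such a claim requires anchored GFP alongside, and is unsupported if it responds similarly.

2. Does that concern apply to the instructor's question?

It does not. She is asking about expression of soluble GFP itself, and no membrane-binding protein is being tested. The inclusions seen with anchored GFP depend on its anchor, which her marker lacks.

3. What should she measure and conclude?

She should count cells with fluorescent inclusions in treated and untreated cultures, using empty vector to judge background fluorescence. Diffuse GFP is the expected outcome. If she sees that, she should conclude that GFP expression alone causes no visible inclusions here and use the marker.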